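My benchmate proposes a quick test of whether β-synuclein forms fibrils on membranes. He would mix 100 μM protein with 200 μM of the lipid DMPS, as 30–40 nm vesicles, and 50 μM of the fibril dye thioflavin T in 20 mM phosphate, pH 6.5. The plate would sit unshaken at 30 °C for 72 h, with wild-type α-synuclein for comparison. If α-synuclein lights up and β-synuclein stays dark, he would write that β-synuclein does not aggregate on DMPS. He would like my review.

The mixture is fine, but three dark days cannot support that sentence. In this very mixture, the α-synuclein variant G51D stays flat for about a week and then reaches roughly 50 or more times the wild-type signal by 400 h. His test would call it a nonaggregator. β-Synuclein need not behave like G51D, but if it does, he would make the same mistake about it. Wild-type α-synuclein offers no protection, because it levels off within a day.

I would revise the plan as follows.

1. Put β-synuclein, wild-type α-synuclein and G51D on one plate, each in triplicate with and without vesicles. G51D shows whether the plate can reveal a late rise.
2. Use a nonbinding plate, include 0.01% sodium azide and seal it with foil.
3. Check the detector's headroom, since a saturated reading looks like a plateau. Start by trying a gain that places the wild-type plateau below 1% of the range.
4. Read every 20 minutes for 400 h without shaking, and compare the order at 40, 100, 200 and 400 h. This is the essential change. Even 200 h barely catches G51D rising.
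5. If he wants to describe structure, take a starting circular dichroism spectrum, then spectra and electron micrographs at 200, 400 and 600 h. If he wants a yield, measure the protein still soluble, because brightness alone cannot supply one.

Should β-synuclein rise late, he must check that the wells have kept their volume, the protein is intact and fibrils are present. A fault means fixing it and repeating. Sound checks mean confirming with an independent preparation and running later assays past the last transition.

Should nothing rise late, G51D included, the control has failed, and he must troubleshoot and repeat. Should G51D alone rise late while β-synuclein stays dark, he should report no dye-detectable aggregation of β-synuclein within 400 h.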